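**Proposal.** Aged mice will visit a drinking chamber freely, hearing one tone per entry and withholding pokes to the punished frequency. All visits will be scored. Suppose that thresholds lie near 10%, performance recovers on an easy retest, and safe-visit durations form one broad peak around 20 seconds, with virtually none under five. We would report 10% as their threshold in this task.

**Review.** Pooling every observation invites the question of whether an unresponsive subset is damping the result. An enzyme increase confined to cells nearing division, for example, can disappear in an extract of the whole culture. In these chambers, the suspect subset is very short visits, probably made without intent to drink, which add false alarms and exaggerate thresholds. Where they form a separate peak, one excludes them with a common cutoff and reports both analyses.

That bias needs such visits to exist, however, and your supposed distribution has essentially none. A cutoff would either remove nothing or cut arbitrarily into ordinary visits. Given that outcome, keep every visit and report the threshold as proposed.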